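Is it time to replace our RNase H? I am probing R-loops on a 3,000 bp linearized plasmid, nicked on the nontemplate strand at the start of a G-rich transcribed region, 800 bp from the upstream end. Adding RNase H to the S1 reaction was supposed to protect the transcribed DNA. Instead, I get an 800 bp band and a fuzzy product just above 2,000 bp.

Your enzyme is probably working. The displaced strand can fold from its free end, apparently into hairpins, so RNA removal leaves exposed template that S1 severs. A hybrid of 100–200 nucleotides predicts your 800 bp band and a smear at 3,000 − 800 − hybrid length, or 2,000–2,100 bp.

Repeat the simultaneous digest, using an S1 dose that barely cuts nicked, untranscribed DNA. Because evidence for this mechanism is limited, check that strong cleavage requires nicking, transcription and both enzymes. Judge RNase H activity by loss of the S9.6 supershift.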